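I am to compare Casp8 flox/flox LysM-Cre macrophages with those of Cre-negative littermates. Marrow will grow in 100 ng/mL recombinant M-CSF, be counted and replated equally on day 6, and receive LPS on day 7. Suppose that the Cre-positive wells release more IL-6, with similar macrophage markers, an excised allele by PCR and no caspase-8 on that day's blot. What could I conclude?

Unequal yields are the obvious worry, but counting at replating takes care of them.

More interesting is the week of growth after a costly change, which can hand a culture to cells that avoided it. That can happen with flox/null marrow in L929 medium, perhaps because one excision removes caspase-8 while progenitors still need it. But such a takeover leaves cells that still make the protein, and mine would have none.

I would have used the combination that can yield deficient macrophages without blocking necroptosis: two floxed alleles and 100 ng/mL M-CSF. Other labs have mixed results with it, so it needs checking, and my planned PCR and blot do that on the finished cells. I would take the result as it stands, and report that these caspase-8-deficient cultures release more IL-6 after LPS.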